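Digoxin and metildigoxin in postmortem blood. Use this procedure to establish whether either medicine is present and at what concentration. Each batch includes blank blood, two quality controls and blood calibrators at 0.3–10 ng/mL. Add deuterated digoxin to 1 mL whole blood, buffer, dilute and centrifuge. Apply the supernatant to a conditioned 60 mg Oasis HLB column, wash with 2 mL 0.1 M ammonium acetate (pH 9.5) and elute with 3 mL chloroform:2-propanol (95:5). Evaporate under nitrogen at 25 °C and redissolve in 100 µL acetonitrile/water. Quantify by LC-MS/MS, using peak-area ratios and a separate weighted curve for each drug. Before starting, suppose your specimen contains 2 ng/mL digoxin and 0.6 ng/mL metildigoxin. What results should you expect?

The detector responds to ions with selected precursor and fragment masses at a given retention time, so I first ask whether enough drug reaches it. Both glycosides are neutral and should stay on HLB through a brief, wholly aqueous wash, even at pH 9.5. Chloroform with 2-propanol extracts them well, and 3 mL is generous for a drained 60 mg bed. Even at only 30% recovery, 0.6 ng of metildigoxin would give 1.8 ng/mL in the final extract, which is ordinarily measurable. The deuterated standard and extracted blood calibrators compensate for proportional losses, and a crippling loss would show up as a failed 0.3 ng/mL calibrator.

Could something else hide or mimic the signal? Postmortem blood can suppress ionisation, but labelled digoxin tracks that closely for digoxin. It tracks metildigoxin less exactly, so I allow more uncertainty there, though it would take an uncorrected twofold loss to reach the bottom of the range. The drugs differ by 14 mass units, and the endogenous substances that trouble immunoassays are unlikely to match both masses and retention. If neither drug were present, I'd see the internal standard with essentially empty analyte channels.

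I expect both drugs to be detected, at about 2 ng/mL digoxin and 0.6 ng/mL metildigoxin, within roughly 15–20%. Since metildigoxin is metabolised to digoxin, finding both need not mean that both were taken.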